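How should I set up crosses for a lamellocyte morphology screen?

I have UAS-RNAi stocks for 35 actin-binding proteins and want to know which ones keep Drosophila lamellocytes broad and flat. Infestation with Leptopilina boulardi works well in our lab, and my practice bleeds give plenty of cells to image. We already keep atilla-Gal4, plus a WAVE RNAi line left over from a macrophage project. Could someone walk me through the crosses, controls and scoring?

Drive the hairpins with Tep4-Gal4 (Bloomington 76750), and use frl, Rac2 or Cdc42 RNAi as your positive control.

Tep4-Gal4 is known as a progenitor driver, but it is also active in lamellocytes, more strongly than atilla-Gal4. Your atilla stock only switches on during differentiation. Since these cells form in about two days, leftover protein could hide real hits. WAVE RNAi would mislead you too: like Arp2/3 knockdown, it deforms plasmatocytes but leaves lamellocytes looking normal.

1. Cross Tep4-Gal4, preferably with UAS-Lifeact-GFP, to two or more RNAi lines per gene. For validated targets, 25°C is sufficient.
2. Run luciferase RNAi as the negative control alongside your positive control, which should give stellate cells.
3. Infest, then bleed third-instar larvae. Leave out prepupae, because their lamellocytes are bigger and more elongated.
4. Allow one hour of spreading on glass coated with 0.5 mg/ml concanavalin A. Fix, then stain with phalloidin and anti-Atilla.
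5. Record area and circularity (4π × area / perimeter²). Count dorsal ruffles as well, since capping protein loss adds ruffles without altering the outline.
6. Stain for the target wherever you have an antibody, above all for apparent negatives. It should be mostly gone from lamellocytes and retained in nearby plasmatocytes, your internal control.
7. Check that Atilla and GFP levels match the negative control, so that altered identity or driver activity does not pass for a hit.

Depletion is established for Frl and WAVE, so other targets need checking. The driver ranking rests on reporter brightness rather than knockdown, and the benefit of an early start has not been isolated. You can compare drivers by crossing each to the same nuclear reporter and measuring background-normalized intensity in lamellocytes.

If lamellocyte numbers drop, progenitors may need that gene, so retest with a later driver. Any claim about immunity requires a separate encapsulation assay.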